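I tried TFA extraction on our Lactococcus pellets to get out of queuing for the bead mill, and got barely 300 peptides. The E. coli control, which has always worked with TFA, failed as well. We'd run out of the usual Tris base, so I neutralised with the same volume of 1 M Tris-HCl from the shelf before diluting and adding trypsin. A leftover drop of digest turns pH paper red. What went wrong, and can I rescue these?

The digests were too acidic for trypsin, and they can probably be rescued. The usual protocol neutralises TFA with nine to ten volumes of 2 M Tris base. Your 1 M Tris-HCl was half as concentrated and already partly protonated, so it couldn't absorb the acid. That explains both the red paper and the failed E. coli control.

The protein should still be there, mostly undigested. Keep the tubes frozen while you borrow or order Tris base, then try the E. coli control first. Add 2 M Tris base in small portions, mixing and spotting onto pH paper, until it reaches pH 8 to 8.5. If you can't wait, 1 M NaOH works, but add it slowly because it overshoots easily. Add fresh trypsin at 1:50, or 1:20 if the sample is now very dilute, and digest overnight at 37 °C. Keep the salt concentration near that of your usual diluted digest, adding water if necessary, then acidify and desalt on C18.

If the control returns to its normal count, do the same for the Lactococcus. Warm acid can cause some cleavage at aspartate and deamidation, so check with a semi-specific search and avoid comparing rescued samples quantitatively with fresh ones. Should only Lactococcus remain poor, use fresh pellets with the SPEED protocol's brief microwave step, or the bead mill.

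Before giving up the mill for good, split one culture and compare peptide identifications from both methods at equal loads. TFA may well suit Lactococcus, but in Staphylococcus aureus it can give far fewer peptides despite a normal protein yield, so a protein assay alone won't tell you.

Next time, spot every sample on pH paper before the trypsin goes in.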